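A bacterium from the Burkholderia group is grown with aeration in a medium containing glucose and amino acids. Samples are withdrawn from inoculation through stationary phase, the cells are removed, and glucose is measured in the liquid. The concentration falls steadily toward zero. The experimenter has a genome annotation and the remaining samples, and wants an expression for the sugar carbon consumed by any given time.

Lost glucose has either been consumed or been oxidized to products still outside the cells. Let U be net sugar consumed and P be accumulated gluconate plus any 2-ketogluconate, in mM. With G for glucose, conservation gives G(0) = G(t) + P(t) + U.

Each compound has six carbons, so carbon consumed = 6 × [G(0) − G(t) − P(t)] mmol/L.

Using glucose alone assumes P = 0 and gives only an upper bound. Even without an annotated glucose dehydrogenase, P can hold most of the supplied carbon before being used later. Therefore, measure P alongside glucose in every sample.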